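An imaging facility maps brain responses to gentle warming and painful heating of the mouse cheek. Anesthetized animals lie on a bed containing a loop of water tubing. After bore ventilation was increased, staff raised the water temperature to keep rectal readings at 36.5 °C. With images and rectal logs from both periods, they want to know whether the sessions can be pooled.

**1. Do matching rectal logs establish matching thermal conditions?**

They do not. The contact's excess over core is approximately the heat deficit (loss minus metabolic production) divided by the product of contact area and conductance per unit area. More ventilation increases loss, so the belly must run hotter. Floor heating alone can produce 44–47 °C there despite a back near 35 °C, and nociceptors begin firing around 40–42 °C.

**2. What should staff measure before pooling?**

They should recreate both arrangements with a mouse at stable core temperature. Using fiber-optic probes calibrated in the magnet, they should record the skin–bed interface over the loop, at mid-trunk and at the front, plus back, scalp and air, reporting each separately. Noxious or differing contact temperatures are a possible confound, although their effect on fMRI responses is untested. Analyzing the periods separately is then prudent.

**3. What should change if contact exceeds about 39 °C?**

They should cut heat loss, ideally by supporting the mouse on a grid in 36 °C air, with chamber floor and shell heated independently. Rectal, dorsal and ventral temperatures should then hold within about 0.5 °C of target.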